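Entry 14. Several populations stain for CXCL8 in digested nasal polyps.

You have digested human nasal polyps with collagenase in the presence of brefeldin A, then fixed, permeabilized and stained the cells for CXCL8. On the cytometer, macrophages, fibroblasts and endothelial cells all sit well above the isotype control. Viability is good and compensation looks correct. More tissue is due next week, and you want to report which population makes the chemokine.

Most people would first titrate the antibody again and tighten the gate against the isotype. Neither change settles the question. After permeabilization, antibody reaches both the inside and the outside of a cell, and CXCL8 binds to surface receptors and heparan sulfate. A cell coated with its neighbors' CXCL8 therefore stains specifically. Brefeldin A leaves that coat in place, and collagenase cannot be trusted to remove it. Because populations can capture different amounts, even their ranking may be wrong.

The main remedy is to measure the surface signal separately.

1. Keep brefeldin A present through digestion and incubation, for about four hours altogether.
2. Divide each suspension in two. Stain one half for CXCL8 while it is intact and cold, then wash, fix and permeabilize it. Stain the other after permeabilization. Match the antibody, concentration and cytometer settings, and give each half its own background control.
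3. Subtract background from each population's median intensity. The first half gives surface signal and the second gives total signal. For each polyp, calculate internal signal as total minus surface, and surface fraction as surface divided by total.
4. Check the estimate, since fixation alters staining. Block intact cells with unlabeled antibody of the same clone before staining internally.
5. Compare populations on internal signal, then sort them for CXCL8 qPCR, because internal protein may have been endocytosed.
6. Examine epithelium, neutrophils and other compartments before naming a main source.

Report a producer where internal protein and transcript agree. Mostly surface signal with little transcript suggests capture, without excluding some synthesis or identifying the supplier. Describe your earlier samples as positive in an assay that does not distinguish synthesized from surface-bound protein.

The subtraction is not a validated correction, and the evidence for unequal capture comes from CXCL12 in one tumor model. If your own surface fractions prove negligible, the concern matters little.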